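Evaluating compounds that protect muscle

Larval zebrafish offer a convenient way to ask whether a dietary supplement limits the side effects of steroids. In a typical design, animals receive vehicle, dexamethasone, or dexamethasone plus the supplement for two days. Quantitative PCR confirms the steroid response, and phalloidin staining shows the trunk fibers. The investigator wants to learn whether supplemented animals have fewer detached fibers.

Protection is measurable only if unprotected animals show damage. Steroid-treated larvae fixed at rest often look normal, possibly because they seldom strain their weakened fibers. Therefore, finish treatment with 1 hour at 39 °C, keeping larvae awake so that heat stimulates swimming. Then anesthetize, fix promptly, stain, and count detachments blind. Include unheated controls. These conditions are not widely validated, so adjust them until steroid alone gives mild damage and vehicle gives almost none. Check swimming too, since a sedating supplement could appear protective. Conclusions apply to detachment under heat challenge.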